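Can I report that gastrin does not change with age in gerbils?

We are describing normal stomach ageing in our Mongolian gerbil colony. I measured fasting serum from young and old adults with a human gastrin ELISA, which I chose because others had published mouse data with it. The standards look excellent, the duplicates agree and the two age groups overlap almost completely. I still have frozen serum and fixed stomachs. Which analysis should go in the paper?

The usual answer is a t test backed by the standard curve and a citation, but none of these shows that the kit can see gerbil gastrin rise. Even in mice, a previously published human ELISA can fail to distinguish animals with established hypergastrinaemia from normal ones. Such a kit would give you overlapping groups whatever ageing does.

First, get serum from several gerbils that should have high gastrin, plus matched untreated animals. Four of each is a reasonable start. As you are unlikely to have acid-deficient mutants, use a sustained course of a strong proton pump inhibitor and confirm that acid was suppressed.

Second, give these animals the same fast as your study animals. Put their blood straight on ice, spin it cold and freeze the serum at −80 °C. Save untouched aliquots from everyone.

Third, run those controls in duplicate, with spike recovery and serial dilutions. Dilute the high serum until it reaches ordinary concentrations, because seeing an enormous rise does not guarantee seeing a doubling. Spikes and dilutions cannot replace the treated animals, since a human spike tests the human hormone and an unrelated cross-reactant may dilute perfectly.

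Fourth, average each animal's wells and take natural logs. Find the treated minus untreated difference in means and its Welch confidence interval, then exponentiate to get fold changes.

Fifth, make the decision that matters most. If the expected rise is absent or much too small, set the ageing result aside, however good the technical checks are. Retest with a rodent-validated radioimmunoassay, which must also pass your gerbil controls. If the kit does show the expected rise, calculate the old to young ratio in the same way and report it.

Finally, count parietal cells per gland at matching stomach sites. Cell loss with apparently normal gastrin calls for another assay.

This warning rests on slim evidence about a single kit in mice, with no established cause. Yours may work well, and the treated gerbils will let you find out.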